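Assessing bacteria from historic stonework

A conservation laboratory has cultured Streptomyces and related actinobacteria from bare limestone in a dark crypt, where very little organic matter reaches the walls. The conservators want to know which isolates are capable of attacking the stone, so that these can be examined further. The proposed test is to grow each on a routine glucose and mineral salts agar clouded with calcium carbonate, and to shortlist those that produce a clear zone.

A shortlist drawn from that plate alone could dismiss many capable isolates as harmless. In cave Streptomyces, glucose can suppress carbonate clearing on minimal medium, sometimes concealing most dissolvers, although it favours clearing on dilute nutrient agar. A crypt is similarly short of carbon, so the same precaution is sensible. Whether masonry isolates or other genera respond alike is uncertain and must be tested.

Base the screen on minimal agar containing 2 g/l CaCO₃ and no added sugar, with asparagine as the nitrogen source. Pair it with the same agar supplemented with 5 g/l glucose. Inoculate both with every isolate and hold them at 28°C for four weeks, together with sterile controls. Assess growth and clearing independently, since a vigorous colony may still be suppressed.

Shortlist any isolate that clears either plate, and regard the total as a minimum. Comparing the number active only without glucose with the number active only with it reveals how sugar affects this collection. A halo demonstrates capacity in the laboratory, and damage to the building requires separate evidence.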